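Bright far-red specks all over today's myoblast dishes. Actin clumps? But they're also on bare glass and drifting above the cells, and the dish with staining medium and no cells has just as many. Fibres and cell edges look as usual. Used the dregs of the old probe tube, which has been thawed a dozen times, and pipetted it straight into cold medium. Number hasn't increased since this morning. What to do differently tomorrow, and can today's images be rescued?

Those are almost certainly aggregates of the probe, since actin clumps wouldn't appear in a dish without cells. Repeated thawing lets DMSO stock absorb water, and adding it to cold medium encourages precipitation.

For tomorrow:

1. Use a fresh tube, bring it to room temperature before opening, and make single-use aliquots.
2. Dilute into medium at 37 °C and mix immediately, before adding it to cells.
3. Check a drop on bare glass beside medium without probe. If only the staining mix has specks, spin it at about 15,000 g for ten minutes and use the supernatant, which may stain more weakly. If both do, replace the medium.
4. Rinse with warm medium after staining if any remain.

Today's images should be usable for shape and fibre organisation, given that the cells look normal. Mask the specks by brightness, size and roundness, using the cell-free dish to set thresholds, and exclude those pixels from measurements. Apply the same rule to every condition and keep the raw files. For stacks, leave out planes above the cells before projecting.

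I wouldn't trust puncta counts or intensity comparisons with other days, because precipitation makes the effective dose uncertain. If the dishes are still going, rinse them twice and reimage now.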